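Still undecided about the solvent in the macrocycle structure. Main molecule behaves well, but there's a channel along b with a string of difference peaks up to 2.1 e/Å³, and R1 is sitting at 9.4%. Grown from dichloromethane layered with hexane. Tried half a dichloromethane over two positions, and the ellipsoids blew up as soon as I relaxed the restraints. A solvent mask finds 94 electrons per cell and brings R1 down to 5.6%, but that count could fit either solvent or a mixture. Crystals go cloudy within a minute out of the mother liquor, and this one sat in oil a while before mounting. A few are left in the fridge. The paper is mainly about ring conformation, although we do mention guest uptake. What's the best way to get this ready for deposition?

I'd deposit the masked model, since the solvent won't refine sensibly and the paper rests on ring conformation.

1. Remove the channel atoms, complete the main model including hydrogens, then recalculate the mask and refine to convergence.
2. Compare ring torsions with and without masking to confirm that the conclusions hold.
3. Report the void volume, 94 electrons per cell, failed modelling and likely solvent loss. Embed the original reflections and mask details, state that the formula excludes unidentified solvent, and run checkCIF.
4. Describe the contents as disordered dichloromethane (42 electrons) and/or hexane (50), roughly two molecules per cell.

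To support guest uptake, quickly blot a spare crystal or two and run proton NMR in CDCl₃. Recollect only if you need guest positions, mounting straight from mother liquor through cold oil into a 100 K stream.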